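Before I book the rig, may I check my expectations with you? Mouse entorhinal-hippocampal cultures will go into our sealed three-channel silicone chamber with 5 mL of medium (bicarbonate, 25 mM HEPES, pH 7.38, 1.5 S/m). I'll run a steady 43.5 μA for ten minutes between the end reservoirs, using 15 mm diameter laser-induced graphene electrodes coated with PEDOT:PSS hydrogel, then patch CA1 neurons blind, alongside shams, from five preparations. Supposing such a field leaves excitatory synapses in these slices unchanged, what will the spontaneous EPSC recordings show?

Let's start with the charge, because direct current could exhaust the electrodes' capacitance and expose the slices to electrochemical products. We pass 43.5 μA for 600 seconds, or about 26 mC. Each electrode has a face of 1.8 cm², giving 15 mC/cm² at only 25 μA/cm². If we allow the hydrogel on porous graphene a rough capacitance of a few tens of mF/cm², it polarises by several tenths of a volt. Much of the charge should therefore be stored, although some reaction late in the run is plausible.

So let's take the worst case, in which every electron reacts. We get 0.27 μmol of acid at one end and the same amount of base at the other. Against that we have 125 μmol of HEPES, plus bicarbonate. Even if the acid stayed within a single millilitre, the pH would move by only about 0.02 units.

Buffer won't remove peroxide, so we should size that separately. Complete conversion would give about 0.14 μmol, or 27 μM if fully mixed, which could matter. However, that requires no capacitive storage, perfect yield and transport to the tissue. Small molecules diffuse roughly a millimetre in ten minutes, and our electrodes sit in the end reservoirs of a sealed, unstirred chamber. The slices should see very little, provided we move them to fresh medium afterwards.

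If the field leaves excitatory synapses unchanged, we should therefore see ordinary spontaneous inward currents, with amplitudes, frequencies and kinetics indistinguishable from the shams. Frequency will probably scatter more between cells than amplitude does, but there should be no consistent shift across the five preparations. Electrode chemistry is unlikely to create a false effect at this dose, so we can book the rig as planned.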